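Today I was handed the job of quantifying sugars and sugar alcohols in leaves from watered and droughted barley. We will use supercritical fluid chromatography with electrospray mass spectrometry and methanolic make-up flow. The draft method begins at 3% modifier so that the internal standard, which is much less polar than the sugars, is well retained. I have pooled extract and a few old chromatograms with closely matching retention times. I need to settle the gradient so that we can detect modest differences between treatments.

What matters most is the mobile phase in which my standard reaches the source. With this draft it will be nearly all CO2, and the spray can pulse under those conditions even with make-up flow. Matching retention times cannot tell me whether the areas are reliable.

I will divide every result by that standard's area. For independent errors, relative standard deviations combine as RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²). If a sugar had 4% scatter and the standard 15%, I would end up near 16%, which could hide a drought effect. I should therefore let the analytes set the start.

First, I will scout up to 50% modifier, using a hybrid-silica diol column at 40 °C and 20 mM ammonium formate in methanol, and check that all my targets are detected.

Second, I will work out the modifier percentage at which the earliest analyte elutes, subtracting the gradient delay before reading it from the programme.

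Third, I will start a few points below that value. If it turns out to be 19%, I will try 15%, which also shortens the gradient.

Fourth, I will inject spiked leaf extract about six times at the new start and six times at 3%, then compare RSDs for the standard's raw area, the analyte areas and the ratios. Scatter limited to early peaks would suggest pulsing, especially if the standard's UV area stays steady.

Fifth, I will confirm that the early analytes remain resolved and the standard clears the solvent front. If it does not clear, or the ratios are noisier than the raw analyte areas, I will switch to a standard eluting among the sugars. Glucose would have to be isotope-labelled, since leaves contain it.

Support for raising the start is preliminary, and our interface may not pulse at all, so my replicates will decide. If any targets need low modifier to separate, I cannot use this remedy.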